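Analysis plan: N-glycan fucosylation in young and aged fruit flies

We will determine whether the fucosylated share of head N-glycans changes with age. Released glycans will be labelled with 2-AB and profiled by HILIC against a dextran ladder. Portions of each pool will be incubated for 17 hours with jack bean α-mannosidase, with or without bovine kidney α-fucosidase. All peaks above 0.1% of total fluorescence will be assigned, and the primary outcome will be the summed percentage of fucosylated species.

Disappearance confined to the two-enzyme digest will not qualify a peak for the primary outcome. The fucosidase may have up to approximately 0.2% β-N-acetylglucosaminidase activity, which could expose GlcNAc-protected arms to mannosidase during a long incubation. An age difference in hybrid glycans could then be misreported as a difference in fucosylation.

Each such peak will undergo two required checks. First, an independent aliquot will receive only glucosaminidase, and a shift relative to the undigested control will be scored as terminal GlcNAc. Second, composition will be determined by mass spectrometry, using residue masses of 146.06 Da for fucose and 203.08 Da for GlcNAc. Only peaks with mass-confirmed fucose will enter the sum, whether or not they also carry terminal GlcNAc. All percentages will derive from undigested profiles.

Because this interference is inferred and depends on the preparation, we will challenge our lot with a non-fucosylated, GlcNAc-terminated standard at the study's substrate amount, dose and duration. Any GlcNAc loss will trigger repeat digests with recombinant fucosidase.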